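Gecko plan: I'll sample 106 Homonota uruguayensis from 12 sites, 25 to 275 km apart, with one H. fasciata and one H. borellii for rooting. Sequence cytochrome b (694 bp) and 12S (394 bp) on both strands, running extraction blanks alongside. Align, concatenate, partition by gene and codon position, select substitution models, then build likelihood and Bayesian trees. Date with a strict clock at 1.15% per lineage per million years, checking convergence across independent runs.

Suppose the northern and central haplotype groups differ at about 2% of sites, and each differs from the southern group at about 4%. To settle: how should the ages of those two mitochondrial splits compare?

The southern split should be about twice as old as the split between the northern and central groups, at roughly 1.7 million years against 0.9 million.

Under a strict clock, age is proportional to divergence. Both lineages accumulate changes after separating, so 1.15% per lineage gives 2.3% between them per million years. Dividing 4% and 2% by that rate gives the two ages. The equal distances from the south fit a clocklike tree in which the southern lineage branches first and the other two are sisters.

Could saturation at third codon positions be compressing the older distance enough to upset this? A 4% difference across 1,088 bp is about 44 changes. If roughly 30 fall among the 231 or so third positions of cytochrome b, those sites differ by about 13% at the deeper split and 6.5% at the shallower one. Allowing for repeated hits, mostly transitions, raises these to roughly 15% and 7%. That only nudges the ratio from 2 to about 2.1, and the partitioned substitution models already make this correction. Third positions would need to be far more divergent to lose their signal. The outgroups will carry more repeated hits, but the clock rate is fixed independently of them, so they do not set the timescale. All three codon positions stay in.

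I'll report both node ages with their 95% credible intervals, which will be fairly broad because they rest on about 22 and 44 differences. The absolute ages scale with the assumed rate, whereas that rate cancels out of their ratio. The expected result is a southern maternal lineage separating in the Early Pleistocene, followed by the northern and central lineages parting at about half that age.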